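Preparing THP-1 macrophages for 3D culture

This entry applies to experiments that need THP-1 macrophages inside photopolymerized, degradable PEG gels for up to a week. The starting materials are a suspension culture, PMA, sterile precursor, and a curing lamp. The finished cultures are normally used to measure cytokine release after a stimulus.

1. Encapsulate the cells while they are still monocytes. Macrophages lifted from plastic may not withstand the same polymerization, possibly because of its radicals.
2. Incubate the gels in 200 nM PMA for 72 hours, so that differentiation follows curing.
3. Rinse twice or more before stimulating, because leftover PMA can raise background secretion.
4. Confirm survival by live/dead imaging on days 1, 3, and 7, and differentiation by CD11b and CD68 staining. Repeat this for each formulation, because the benefit has not been consistent across laboratories.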